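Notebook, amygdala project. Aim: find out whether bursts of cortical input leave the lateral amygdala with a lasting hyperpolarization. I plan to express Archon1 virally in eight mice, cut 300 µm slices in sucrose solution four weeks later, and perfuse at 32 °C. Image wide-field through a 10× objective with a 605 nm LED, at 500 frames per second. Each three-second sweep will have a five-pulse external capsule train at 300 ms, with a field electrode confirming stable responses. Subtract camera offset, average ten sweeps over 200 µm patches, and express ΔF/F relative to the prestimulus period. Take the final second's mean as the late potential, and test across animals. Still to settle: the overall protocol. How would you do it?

Archon1 dims when cells hyperpolarize, so anything else that lowers fluorescence late in a sweep will resemble the effect you want. Averaged over a 200 µm patch, a few millivolts would probably change the signal by only a fraction of a percent, as a rough estimate.

The excitation light is the first suspect. It can bleach the indicator and background, and LED output can sag as the device warms. With the baseline in the first 300 ms and the measurement roughly two seconds later, that drift becomes an apparent late potential. It repeats in every sweep and animal, so averaging preserves it, and neither offset subtraction nor stable field responses would expose it.

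The train also does more than change voltage. Activity swells cells and alters light scattering for seconds, changing the fluorescence collected from a thick slice. Archon1 is dim, so this could rival the real signal. Unstimulated sweeps would miss it, and synaptic blockers would remove it along with any true hyperpolarization.

Other concerns seem smaller. Archon1 is engineered to have negligible photocurrent, so illumination should not itself hyperpolarize cells appreciably. Activity-dependent flavoprotein fluorescence is barely excited at 605 nm, slices have no blood flow, and the cutting sucrose should wash out during recovery.

I would keep your preparation and acquisition, with two additions. First, interleave identically illuminated sweeps without stimulation, allowing roughly 30 seconds between sweeps, and subtract their average ΔF/F before taking the final second's mean. Second, make whole-cell current-clamp recordings from neurons within imaged patches in a subset of slices, using the same trains and physiological internal chloride, to check that a hyperpolarization accompanies the corrected signal with a similar time course. I am confident that uncorrected drift risks a false positive, and less sure how large the scattering will be, so I would claim a lasting hyperpolarization only if both measurements agree.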